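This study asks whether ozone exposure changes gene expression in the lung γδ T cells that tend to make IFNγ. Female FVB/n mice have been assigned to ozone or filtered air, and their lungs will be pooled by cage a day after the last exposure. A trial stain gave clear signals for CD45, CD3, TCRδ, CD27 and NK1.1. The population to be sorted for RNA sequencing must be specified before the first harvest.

We will collect live, single CD45⁺ CD3⁺ TCRδ⁺ CD27⁺ cells, whatever their NK1.1 signal. Although NK1.1 favors CD27⁺, IFNγ-biased cells in C57BL/6J mice, in FVB/n it favors CD27⁻, IL-17-biased cells, especially the abundant lung Vγ6⁺ subset. Selecting on it would probably lead us to sequence the wrong population, and adding it after CD27 would sacrifice scarce cells without proven benefit. Because evidence for this reversal is limited, we will first plot NK1.1 against CD27 in both exposure groups and confirm enrichment by staining stimulated aliquots for IFNγ and IL-17A.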